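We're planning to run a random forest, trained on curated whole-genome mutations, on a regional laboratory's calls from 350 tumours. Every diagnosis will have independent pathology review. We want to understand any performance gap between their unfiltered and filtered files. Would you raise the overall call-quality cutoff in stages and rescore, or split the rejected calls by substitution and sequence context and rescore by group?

Wrong reference diagnoses are the obvious worry, but pathology review covers that reasonably well.

I'd focus on the fact that an overall score lumps together errors of different origins. Mistakes with similar scores can have very different consequences. Those that appear in the same form in every sample probably tilt a model, whereas miscellaneous ones leave the underlying pattern readable.

If one recurring miscall spans a range of quality scores, a rising cutoff will peel it away gradually. You'd see a smooth improvement and could wrongly infer that the damage is spread across all sorts of calls.

Take your second route. One systematic artefact can produce most of the gap, and removing just that can recover something like four-fifths of it. That number comes from limited evidence with a neural network, so measure your own. Keep the forest fixed, and rank the 96 classes by excess in rejected calls against passing and training calls, matching tumour types. Inspect the leaders for single-base repeats. Remove each group alone, leaving all other rejected calls in, and verify the strongest effect in held-out tumours against a size-matched removal from other classes. For reported diagnoses, still apply every filter.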